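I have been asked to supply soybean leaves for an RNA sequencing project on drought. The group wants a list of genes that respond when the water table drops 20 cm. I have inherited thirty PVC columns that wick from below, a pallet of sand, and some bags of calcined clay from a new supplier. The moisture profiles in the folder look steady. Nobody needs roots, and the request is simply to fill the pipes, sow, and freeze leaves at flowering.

The gene list will be a contrast against the well-watered plants, so I need those plants to be healthy. If I just fill the pipes, they may not be. Soybean in unlined PVC with this sort of mix and watering can stay small and root shallowly. I could end up sequencing two stressed groups and calling one of them normal.

I will therefore slide polyethylene tubing into every column, borders included, and leave the bottom open so that the mix meets the mesh. I cannot say why lining helps or by how much, and the evidence covers only one setup. If anyone wants to drop it, we should first compare shoot mass and rooting depth across several pipes of each kind.

The new clay also worries me. Those profiles describe water, and a mix with good profiles can still leave plants spotted with dead tissue or kill them early. I will take a small batch to maturity in it before booking the sequencing. At harvest, I will check how deep a few controls have rooted before sending any leaves away.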